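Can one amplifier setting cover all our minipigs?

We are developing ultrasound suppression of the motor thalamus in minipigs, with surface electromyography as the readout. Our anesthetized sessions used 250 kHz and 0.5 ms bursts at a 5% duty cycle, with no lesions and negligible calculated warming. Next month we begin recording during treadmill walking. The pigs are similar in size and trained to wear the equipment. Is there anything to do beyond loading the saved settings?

Yes, find out what each pig will tolerate while awake. Absence of lesions and warming does not establish that. In sheep, settings that are uneventful under anesthesia can provoke head shaking or sudden movement in most animals, even trained ones. Nobody knows exactly why, though the scalp receives the unattenuated beam and may sense it.

1. Calculate your starting exposure. In situ pulse-average intensity is the free-water value times skull intensity transmission, and temporal-average intensity is that result times 0.05. Obtain a transmission value for your pigs, because the sheep value of 0.26 may not apply. A small average is no assurance of comfort.

2. Before any data collection, sonicate each pig for about ten seconds and watch it. If it reacts, reduce the output and try again until it is undisturbed. This matters more than anything else here. Should you add excitatory pulsing, test it separately with five bursts.

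3. Allow for a large reduction. A reasonable expectation in sheep is a third of the original intensity, about 5 W/cm² in situ, and occasionally a tenth. The evidence is sparse and pigs may differ, so let their behavior decide. Working upward from a low output is gentler, though untested.

4. Log each pig's final intensity and use it for its off-target control too, checking tolerance along that beam path. Randomize target, off-target and no-ultrasound sessions, and film them so you can exclude unrelated movements.

5. Verify that an effect remains. Record both sides during steady walking, rectify the signals, and calculate percentage change from baseline for each 30-second segment. You want a decrease on the side opposite the target that reverses afterward and is missing from controls.

In sheep, suppression at tolerated doses amounts to only a few percent, so prepare for a subtle signal. If a pig visibly jerks, suspect that you have disturbed it.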